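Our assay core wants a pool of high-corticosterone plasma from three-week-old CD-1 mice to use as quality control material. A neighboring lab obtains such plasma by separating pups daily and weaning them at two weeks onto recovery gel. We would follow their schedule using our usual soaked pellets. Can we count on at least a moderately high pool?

No, because changing the food can remove the whole rise. Soaked complete pellets tend to leave weight and resting corticosterone near normal. Low-protein, vitamin-free gel alone lowers weight and raises corticosterone, possibly through malnutrition, so you cannot assume a fraction of your neighbors' effect. This evidence comes from C57BL/6J mice. To check CD-1, you would compare several separated litters on each food with normally reared litters, with humane growth endpoints. For quality control alone, spiking ordinary plasma with corticosterone is more predictable and avoids underfeeding pups.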